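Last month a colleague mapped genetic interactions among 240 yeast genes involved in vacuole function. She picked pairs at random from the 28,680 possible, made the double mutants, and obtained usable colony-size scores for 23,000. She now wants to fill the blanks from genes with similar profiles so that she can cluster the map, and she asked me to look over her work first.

Her design is sound. Random scattering can hurt when half or more of the pairs go unmeasured, probably because the shared partners used to recognize similar genes dwindle with the square of coverage. Crossing a random panel against every gene can then work better. But she scored 80% of pairs, so two genes share about 240 × 0.8², or 154, partners. At 60% coverage or above, scattering is preferred, and she should impute as planned. Since findings on these designs vary between labs, she should also withhold some scores and check her predictions against them.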